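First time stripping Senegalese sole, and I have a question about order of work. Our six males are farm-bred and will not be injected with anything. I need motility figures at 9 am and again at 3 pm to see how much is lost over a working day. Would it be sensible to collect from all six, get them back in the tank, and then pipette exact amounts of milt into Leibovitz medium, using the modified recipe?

Best answer: Reverse that order, so that the medium is in the syringe before the milt arrives. With farmed sole, collecting dry and diluting even a few minutes afterwards gives lower motility, and more samples are completely still after six hours in the fridge. Your first fish's milt would be waiting through five more strippings.

Set up six 1 ml syringes with 200 µl of your modified Leibovitz in each, plus a couple for spare males. Anaesthetize with 60 mg/l MS-222, massage the testes gently, and press along the ducts towards the pore. Pull 50 µl of milt right into the medium and place the syringe over ice. Some urine will come too, which is normal for this species.

Screen each sample by mixing 1 µl with 19 µl of seawater, and reject any that barely move. About a third of the sperm swimming is typical for samples with any motility, and you should expect less by the afternoon.

Take your morning readings within about 30 minutes of stripping, then leave the preloaded samples at 4°C until 3 pm.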